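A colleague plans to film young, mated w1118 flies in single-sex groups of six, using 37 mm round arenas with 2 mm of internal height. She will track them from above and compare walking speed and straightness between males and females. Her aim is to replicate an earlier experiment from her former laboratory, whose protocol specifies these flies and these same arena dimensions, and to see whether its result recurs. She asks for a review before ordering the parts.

The design fits its purpose. Ceiling height causes trouble when someone lowers a lid for easier tracking and then reads the result as a sex difference that holds at other heights. Compared with 3 mm, a 2 mm ceiling alters locomotion, and alters it more in females. For a new comparison of the sexes, 3 mm would be the choice.

Here the question is whether a result obtained at 2 mm recurs at 2 mm. Whatever the ceiling does to the flies belongs to the conditions being reproduced, so it cannot create a mismatch between the two experiments. Raising the lid would itself shift behaviour, and she could no longer tell whether a disagreement came from that change or from a failure to replicate.

She should proceed as follows.

1. Build the arenas to the original specification, and measure the assembled gap from floor to lid to confirm that it is 2 mm.
2. Match the original age, mating status, food, temperature, lighting and time of day, along with the handling and settling period.
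3. Use the same frame rate and recording length, and calibrate the image scale on her own camera.
4. Fix the number of videos in advance, and spread male and female groups evenly across days and arena positions.
5. Follow the original tracking procedure and definitions of speed and straightness, including any movement thresholds or zones. Watch a few tracked videos to confirm that the software follows the flies.
6. Repeat the original analysis, bearing in mind that flies sharing an arena are not independent replicates. Compare the direction and size of the sex difference with the earlier estimate, using confidence intervals.
7. State the internal height with the other conditions in the report.

She has no need for a second set of recordings at 3 mm to answer this question. The plan is approved, and she should order the 2 mm parts.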